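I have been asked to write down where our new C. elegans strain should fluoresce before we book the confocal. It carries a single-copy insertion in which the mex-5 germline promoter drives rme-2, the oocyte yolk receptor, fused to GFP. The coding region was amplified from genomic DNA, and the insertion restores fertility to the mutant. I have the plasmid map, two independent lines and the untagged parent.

My first thought is oocytes only, taking the promoter's pattern and narrowing it by translational control. But that ignores the native introns, which could hold enhancers for other tissues. Rescue tells me only that the protein works.

I will list all the retained native sequence and scan both intron strands for sites for GATA factors, which drive intestinal transcription. Chance gives about 2Lp hits, for total intron length L and per-position match probability p, so hits just tell me where to look.

My prediction is oocytes and probably intestine too. The intron explanation is untested, and I don't know how bright the gut will be.

I must not wave a glowing gut away as granules. I will image whole animals, including a long exposure, and subtract the mean gut intensity of age-matched parents imaged identically. If the remainder exceeds their variation, is specific to the GFP channel and appears in both lines, it is probably real. Then I can look for transgene RNA there and try synthetic introns at the same locus.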